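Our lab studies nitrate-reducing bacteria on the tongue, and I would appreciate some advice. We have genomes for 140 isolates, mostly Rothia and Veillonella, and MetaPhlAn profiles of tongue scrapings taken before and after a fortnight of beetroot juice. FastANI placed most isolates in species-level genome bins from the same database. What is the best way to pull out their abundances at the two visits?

First find out which rows MetaPhlAn would put them in. Its markers can assign a whole bin's isolates differently from FastANI, even with matching databases, so you could follow the wrong organism between visits.

Your collection is small enough to test completely. Simulate reads from each genome at tenfold coverage and your scrapings' read length, then profile them with the same version, database and settings. Adopt the profiler's label wherever a bin consistently disagrees, settle mixed bins isolate by isolate, and use it to rescue genomes FastANI left unplaced. Then extract the abundances.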